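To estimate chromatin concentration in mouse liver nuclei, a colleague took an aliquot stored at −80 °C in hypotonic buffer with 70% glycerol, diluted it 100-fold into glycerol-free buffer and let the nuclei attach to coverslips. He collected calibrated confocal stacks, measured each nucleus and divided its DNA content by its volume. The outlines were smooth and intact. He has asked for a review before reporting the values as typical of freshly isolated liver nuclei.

The calculation describes the thawed sample, but he needs a fresh control before making the wider claim. Nuclei stored this way can remain roughly a quarter narrower and a third lower after the glycerol is diluted. That removes more than half their volume, so the same DNA would appear over twice as concentrated. Smooth outlines cannot rule this out.

He should divide a new preparation, measure at least 20 nuclei immediately and measure at least 20 more after storage and thawing. Buffer and coverslip surface must match, and liver nuclei should be compared within ploidy classes. Width should be the mean of the long and short axes, with height read separately from the stack, because the two may shrink unequally. Repeating the measurement at his usual delay after thawing will reveal any recovery by then.

The planning multipliers, 0.74 for width and 0.67 for height, have a narrow basis in human nuclei and cannot serve as a correction for mouse liver. He should report fresh concentrations from fresh volumes and label the existing values with their storage history.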